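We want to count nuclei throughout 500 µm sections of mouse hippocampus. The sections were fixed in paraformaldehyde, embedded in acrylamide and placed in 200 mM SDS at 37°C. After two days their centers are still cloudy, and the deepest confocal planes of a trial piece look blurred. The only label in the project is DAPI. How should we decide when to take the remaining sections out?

Most people would clear until transparent, and here that is right. Signal at any depth is roughly bound label multiplied by light transmission. Clearing raises transmission. With antibodies, it can also reduce binding, probably by damaging epitopes, so labeling is best after one to two days and shallower by three. Labs disagree on this, so antibody users should check each depth profile.

DAPI, however, binds DNA and needs no epitope, which leaves transmission as the factor to improve. Continue until the centers clear, restain, confirm that deep nuclei look sharp, and count.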